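A dark plaque core, one might think, contains no amyloid. Yet in one inherited prion disease, dyes called oligothiophenes leave true amyloid cores unlit, although they stain plaques of another variant. The filaments may be folded differently. Whatever the explanation, a probe's good record with one form of a substance does not extend automatically to the next.

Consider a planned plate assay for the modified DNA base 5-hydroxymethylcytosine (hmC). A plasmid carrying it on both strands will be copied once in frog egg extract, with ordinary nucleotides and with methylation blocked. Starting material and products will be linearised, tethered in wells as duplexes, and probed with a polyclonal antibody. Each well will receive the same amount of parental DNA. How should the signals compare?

Bookkeeping says that they should match. But the process under study rearranges the target, and a selective detector can mistake rearrangement for destruction. The starting plasmid is like the stainable plaque, with hmC facing hmC at its CpG sites. The copies, where hmC faces plain cytosine, could be the unlit cores. A falling signal would invite the false conclusion that egg extract erases the mark.

There is a specific reason to suspect such a fall. In gel assays on short duplexes, one polyclonal binds hmC opposite hmC or methylcytosine, but scarcely binds it opposite plain cytosine, even at high concentration. Methylcytosine alone is scarcely bound, so the customary specificity test reveals nothing. The cause is unknown, and other antibodies on plates need their own check.

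Before using any extract, load wells with otherwise identical duplexes bearing each of the three pairings, plus methylated and unmodified controls, and titrate the antibody. Unless the signal per hmC agrees across pairings, denature all samples and standards and measure them as single strands.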